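The assay I've been reading about is meant to detect nitric oxide released by retinal cells under red light. Clear buffer replaces their medium to cut background. Without fuel the response vanishes, while with pyruvate it appears, possibly by way of respiration. Tidying up a medium can evidently remove what a response depends on.

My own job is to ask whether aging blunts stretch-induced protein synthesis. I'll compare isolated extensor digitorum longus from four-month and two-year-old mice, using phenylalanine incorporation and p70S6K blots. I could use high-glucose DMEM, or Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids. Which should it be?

The second option is another tidied medium, and cells short of any essential can look incapable. Mine would have fuel, unlike the retinal cells, so glucose is no reassurance. If young muscles couldn't respond either, I'd miss an age difference.

That buffer is known to allow mTOR activation by stretch with no detectable increase in synthesis, so blots can't validate it. Something nutritional is probably lacking, but there's no identified counterpart to pyruvate. I'll take high-glucose DMEM and change it every 30 minutes. I can't assume how old muscle behaves, so I'll pilot both ages, requiring a clear rise in incorporation in the young before interpreting the old.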